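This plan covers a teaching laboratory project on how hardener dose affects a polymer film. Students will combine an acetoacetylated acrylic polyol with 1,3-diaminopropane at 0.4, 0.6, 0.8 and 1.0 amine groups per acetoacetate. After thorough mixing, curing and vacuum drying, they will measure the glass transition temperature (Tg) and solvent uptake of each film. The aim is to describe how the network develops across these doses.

Surplus diaminopropane can make Tg turn downward, probably because molecules left attached at one end close into six-membered aminals that resist stripping and provide no crosslinks. Nitrogen analysis can miss that loss. Here, though, the feed never exceeds one amine per acetoacetate, so both ends of each diamine have a partner available, and the series stops short of that decline. Plot Tg against dose as usual, and interpret rising Tg with falling solvent uptake as increasing crosslinking. No peaked model is needed. Limit the conclusions to the doses tested.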